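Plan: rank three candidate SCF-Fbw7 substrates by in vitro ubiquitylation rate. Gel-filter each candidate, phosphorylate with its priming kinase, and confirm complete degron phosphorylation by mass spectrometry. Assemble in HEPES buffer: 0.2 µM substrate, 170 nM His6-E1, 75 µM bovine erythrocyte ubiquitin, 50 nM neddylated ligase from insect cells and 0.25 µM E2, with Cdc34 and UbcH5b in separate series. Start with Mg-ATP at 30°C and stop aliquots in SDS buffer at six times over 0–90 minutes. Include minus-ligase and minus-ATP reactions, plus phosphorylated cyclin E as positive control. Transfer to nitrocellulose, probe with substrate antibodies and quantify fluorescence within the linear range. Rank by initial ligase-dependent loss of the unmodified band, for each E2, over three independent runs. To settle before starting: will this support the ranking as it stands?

What we need is for disappearance of each unmodified band to track how quickly that substrate receives its first ubiquitin. Reading that band helps us, because long conjugates transfer unevenly and may bind antibodies differently. With each substrate compared against its own starting signal in the linear range, differences in antibody affinity cancel.

Could something else remove the band? Proteolysis, sticking to tubes and ligase-independent modification are the obvious candidates. The minus-ligase reaction measures those backgrounds, while the minus-ATP reaction would expose an ordinary protease arriving with the insect-cell ligase. Unequal phosphorylation could masquerade as unequal recognition, particularly since Fbw7 often prefers two phosphates, but we are confirming complete degron phosphorylation by mass spectrometry. Gel filtration deals with starting aggregates.

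Now let's check the reagents. Bovine ubiquitin has the same sequence as human, and 75 µM is a 375-fold excess over substrate, so depletion during the initial phase is unlikely. The E1 should comfortably keep 0.25 µM E2 charged. That E2 concentration may not saturate the ligase, but every candidate faces the same conditions. Cdc34 is better at extending chains than starting them, whereas UbcH5b starts them readily, so the two might give different orders. Ranking them separately handles that, and cyclin E shows whether each series is working.

That leaves the kinetics. With only four substrate molecules per ligase, we are measuring a blend of binding, transfer and early turnover. This would complicate extracting catalytic constants, but we only want comparative rates at a common concentration. A fast substrate could be largely consumed early, yet six points allow both early and late sampling, and the curves themselves would reveal a missed initial phase.

I am reasonably confident that none of these risks is likely to produce a misleading order. We should go ahead as planned, and the result should support a ranking of initial ubiquitylation rates for each E2 under these conditions.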